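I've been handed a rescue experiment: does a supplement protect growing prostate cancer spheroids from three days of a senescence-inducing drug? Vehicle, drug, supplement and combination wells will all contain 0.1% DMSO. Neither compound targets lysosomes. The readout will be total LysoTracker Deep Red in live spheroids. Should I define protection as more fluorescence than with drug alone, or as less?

Solvent effects would be most people's first question, but DMSO is equal throughout. What catches my attention is that successful rescue changes the size of the thing being scored. If a score climbs with some side trait, whoever has that trait gets credited with the headline property too. In games where partners try to press buttons together, mere speed passes for coordination, because fast reactions are naturally similar.

Here growth could pass for senescence. Protected spheroids would be bigger and hold more dye, so if I equated dimmer with healthier, I'd report a useful supplement as harmful.

I'll define protection as more fluorescence. Over this period, total Deep Red reflects the viable outer layers and falls with drug dose, closely following ATP. Arrested spheroids are only marginally brighter on average. I'll add a caspase probe with the treatments, stain afterwards at 20 nM, and read at about eight hours. Then I'll normalize drug to vehicle, and combination to supplement alone. I'll call it rescue if the total recovers and ATP from the same wells recovers with it.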